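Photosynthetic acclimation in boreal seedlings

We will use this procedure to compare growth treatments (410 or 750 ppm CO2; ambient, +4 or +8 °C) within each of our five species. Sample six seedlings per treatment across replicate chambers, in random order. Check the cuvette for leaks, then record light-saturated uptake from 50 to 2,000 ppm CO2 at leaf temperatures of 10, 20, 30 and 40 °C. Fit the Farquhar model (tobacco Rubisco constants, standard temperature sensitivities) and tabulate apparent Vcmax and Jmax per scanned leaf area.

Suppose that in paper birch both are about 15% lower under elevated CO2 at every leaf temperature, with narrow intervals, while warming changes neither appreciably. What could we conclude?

Let's begin with what the instrument senses, which is CO2 and water exchange. We infer Vcmax from the low-CO2 slope and Jmax from the upper curve. Because we compare leaves over the same CO2 range, plants that had not acclimated would give overlapping curves, whatever air they grew in.

Could tobacco constants manufacture a difference? They may bias absolute capacities, especially at 10 and 40 °C. However, we are comparing birch with birch at the same leaf temperature, so that bias largely cancels. Growth CO2 would have to change Rubisco's intrinsic kinetics substantially, which is unlikely and would poorly explain the matching fall in Jmax.

Could slower diffusion inside the leaf give the same signal? Lower mesophyll conductance would reduce apparent Vcmax, but it has much less influence near CO2 saturation. It could contribute, yet an equal 15% fall in both parameters across four temperatures points mainly to reduced capacity. Residual cuvette leaks should be similar across randomly ordered treatments, and small beside the uptake of a broad birch leaf.

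We can conclude that paper birch acclimated to elevated CO2 by lowering its apparent carboxylation and electron transport capacities per leaf area by about 15%, leaving their balance and relative temperature responses essentially unchanged. Warming by up to 8 °C had no appreciable effect on either at a given leaf temperature. We have not identified the cause, such as less Rubisco or nitrogen, and these plants may still photosynthesise faster at 750 ppm than the controls do at 410.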